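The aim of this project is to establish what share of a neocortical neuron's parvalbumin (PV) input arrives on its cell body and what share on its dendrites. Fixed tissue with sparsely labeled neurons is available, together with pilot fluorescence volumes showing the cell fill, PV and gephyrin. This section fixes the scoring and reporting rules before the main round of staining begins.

A quick tally of PV–gephyrin pairs would understate the somatic share. Around one dendritic PV synapse in ten shows no gephyrin, and the loss on cell bodies is two to three times as great. We will therefore proceed as follows.

1. The main round will label the fill, PV, synapsin and GABA-A receptor α1. A synapse will be a contacting, synapsin-positive PV bouton whose edge is no more than 0.15 µm in 3D from a receptor punctum on the target surface. Gephyrin status will exclude nothing.
2. We will measure false negatives in each compartment, using a subset identified by electron microscopy. Evidence on gephyrin loss is limited, and α1 has not been shown to be complete, so no outside factor will be applied.
3. We will subtract false positives, estimated by translating the receptor image, and divide by the compartment's detection rate before calculating shares.
4. Size and brightness cutoffs will be referenced to background and varied to test robustness.
5. Tables will list all contacts and receptor-confirmed contacts by cell and compartment.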